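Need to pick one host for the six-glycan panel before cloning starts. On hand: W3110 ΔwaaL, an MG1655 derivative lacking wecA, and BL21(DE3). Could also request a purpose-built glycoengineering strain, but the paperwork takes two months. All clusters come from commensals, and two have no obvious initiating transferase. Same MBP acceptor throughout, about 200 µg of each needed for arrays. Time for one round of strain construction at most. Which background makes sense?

Use W3110 ΔwaaL. It already keeps glycan from being diverted onto LPS, and it retains WecA, which your two clusters without an initiating transferase probably need. The wecA mutant would likely lose those two, and BL21(DE3) would need its own ligase knockout. At 200 µg each, the specialist strain isn't worth the wait.

1. Check the clusters before cloning. Any that start with GalNAc need the Gnu epimerase, which K-12 lacks, so add it to the plasmid if absent. Check reducing sugars against your transferase too, since PglB prefers acetamido sugars.
2. Test all six in 10 to 25 mL cultures, inducing at OD600 0.6 and growing overnight at 25 to 30°C with periplasmic MBP. Include no-cluster and no-transferase controls.
3. Save your construction round until you see those blots. If conversion is low, I'd spend it deleting wbbH through wbbL, since these leftover O16 genes can suppress glycosylation even without waaL. Some glycans may gain nothing or need one of those enzymes, so keep the better host for each. Deleting the whole residual O16 cluster is the best use if host enzymes are altering your glycans, though you may then need to supply rhamnose or galactofuranose precursor genes. Another option for yield is deleting wecG to reduce competition from enterobacterial common antigen.
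4. Start with 1 to 2 litres per glycan, and scale up the weak ones.

Purify by a His tag or amylose, remembering that amylose also captures native MBP. Print MBP from the no-cluster strain as your array control, and request the specialist strain now as insurance for any stubborn cluster.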